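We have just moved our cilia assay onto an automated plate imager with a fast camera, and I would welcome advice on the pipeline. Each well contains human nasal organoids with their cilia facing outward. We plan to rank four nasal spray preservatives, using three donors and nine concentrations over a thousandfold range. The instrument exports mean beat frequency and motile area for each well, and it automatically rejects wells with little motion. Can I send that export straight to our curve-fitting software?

Add a survival call for every well before you fit anything. Preservatives can kill cells over such a range, and the imager derives both outputs from the same brightness fluctuations. Disintegrating organoids may still register ample motion and a believable frequency. The automatic filter could thus accept dead wells while rejecting living ones whose cilia have stopped, scrambling your ranking. Turn it off and export everything.

At the bench, draw medium for lactate dehydrogenase (LDH), image the plate, wash without losing organoids, and run resazurin in the imaged wells. Preserve representative organoids for sectioning. Transepithelial resistance is not practical in this format, so LDH and histology will provide your corroboration. Load wells evenly, and calculate viability as 100 × (sample − blank)/(vehicle − blank) against the same donor's vehicle wells in that run.

Next, label a well destroyed when low viability comes with high LDH or cell loss in sections. Raised LDH by itself does not qualify, and strong resazurin signal can accompany mild stress, so consider them jointly. Use 50% viability provisionally, confirm it against pilot sections, and leave it unchanged for the screen.

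Send neither frequency nor motile area from destroyed wells to the fitting software. Tabulate those wells as cytotoxic by concentration, and mark them differently on the plots. Send all area values from surviving wells, including those near zero. Send their frequencies only when area is above the noise floor and someone has confirmed beating by eye, logging the others as not quantifiable. For a preservative with too few usable concentrations, quote the highest showing no effect and the lowest showing one.

The evidence behind this exclusion rule is narrow, and it needs verifying in organoids. Chart each output against viability, open the movies wherever a curve turns back upward, and see whether the ranking changes with cutoffs of 30% and 70% or with every well restored. Also compare each effect concentration with the LDH result, since damage can occur while frequency holds steady.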